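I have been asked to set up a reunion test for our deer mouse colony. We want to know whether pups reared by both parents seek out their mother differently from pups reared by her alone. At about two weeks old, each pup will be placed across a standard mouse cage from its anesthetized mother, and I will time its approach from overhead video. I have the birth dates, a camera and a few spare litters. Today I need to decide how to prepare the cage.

My instinct is to use a washed cage with fresh bedding, but an unfamiliar floor can stop a pup moving. Most 13-day-old laboratory mice may freeze on it, even with their mother present. Both my groups could then time out and look identical.

I will borrow the mouse recipe of 30 cc of soiled bedding from the litter's own cage mixed with 100 cc of clean corncob. I must spread it evenly so that no patch competes with the mother. Every pup gets a new portion in a cleaned, dried cage, so I need to reserve plenty, collected the same number of days after cage change. The mother and waiting pups must stay warm.

I cannot assume that deer mice need this. The evidence in mice is thin, and rat pups can be tested without it in 30-minute trials. I will try both floors on my spare litters for five minutes, scoring immobility and arrival separately. Freezing would send me back to the bedding, whereas steady but late approaches would justify more time. Once most pups arrive, I will fix the settings for both groups.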